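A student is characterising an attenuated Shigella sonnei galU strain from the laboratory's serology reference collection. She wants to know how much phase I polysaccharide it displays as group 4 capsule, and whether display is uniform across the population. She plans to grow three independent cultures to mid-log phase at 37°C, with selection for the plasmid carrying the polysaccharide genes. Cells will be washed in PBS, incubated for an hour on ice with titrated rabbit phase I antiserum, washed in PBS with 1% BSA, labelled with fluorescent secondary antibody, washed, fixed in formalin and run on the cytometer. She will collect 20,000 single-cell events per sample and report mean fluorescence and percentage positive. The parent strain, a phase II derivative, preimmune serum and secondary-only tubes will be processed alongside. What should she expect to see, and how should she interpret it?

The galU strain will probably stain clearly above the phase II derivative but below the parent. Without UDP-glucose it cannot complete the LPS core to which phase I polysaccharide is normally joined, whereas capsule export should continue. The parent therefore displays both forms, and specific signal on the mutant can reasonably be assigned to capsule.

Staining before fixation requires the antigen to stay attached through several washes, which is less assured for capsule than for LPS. Would any of her controls distinguish a cell that made little capsule from one that lost it in the tube? The parent would stay bright through its LPS-linked chains, and the negative controls reveal only unwanted binding. Uneven loss could therefore give a dim, broad or partly negative population that looks like biology, and the final formalin step cannot restore material already discarded.

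The phase I repeat carries a free amino group, so formaldehyde applied first might tie it to neighbouring surface proteins. It might also damage epitopes, which makes a direct comparison necessary. She should divide each culture before any washing, fix one portion in dilute formalin in plain PBS, and stain it beside the live portion, with phase II and preimmune controls under both treatments. Brighter, more consistent specific staining after prefixation would suggest handling losses, and she should then use fixed cells for relative capsule levels. She should claim heterogeneity only if a distinct dim population persists in prefixed samples from all three cultures.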